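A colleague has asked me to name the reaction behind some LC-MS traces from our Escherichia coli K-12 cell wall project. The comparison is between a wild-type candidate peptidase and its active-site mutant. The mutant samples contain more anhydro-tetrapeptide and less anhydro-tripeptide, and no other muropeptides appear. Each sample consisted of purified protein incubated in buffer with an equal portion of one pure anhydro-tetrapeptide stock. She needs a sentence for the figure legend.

Could the starting material explain this difference? With extracts of mutant cells it could, because soluble fragments reflect their wall, and losing a periplasmic transpeptidase can imitate losing a cytoplasmic carboxypeptidase. Then I would want precursor measurements, wall profiles and an import block.

These tubes, though, all began with the same pure substrate and contained no wall. The tripeptide must have come from the added tetrapeptide, so I can read the peaks directly as substrate and product. I'll write, "The protein shows L,D-carboxypeptidase activity on anhydro-tetrapeptide in vitro, and the active-site substitution impairs this activity."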